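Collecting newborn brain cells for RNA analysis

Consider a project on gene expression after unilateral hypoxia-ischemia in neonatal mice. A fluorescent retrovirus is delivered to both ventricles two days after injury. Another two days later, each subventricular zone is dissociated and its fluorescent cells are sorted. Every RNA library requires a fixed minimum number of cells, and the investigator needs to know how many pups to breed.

First measure the yield from each side in a small trial sort, expecting the injured side to be limiting. Divide injured by contralateral fluorescent cells to obtain R. If n contralateral hemispheres fill a library, allow about n/R injured ones. Thus, if three suffice and R is one quarter, plan for twelve.

It is tempting to budget from the injury's known ability to expand stem cells and raise neurosphere yield. However, retroviral yield follows the accessible cells dividing at injection. Most are progenitors, which die acutely, whereas the resistant stem cells form a small minority. The labeling deficit has only narrow support in rats, so the trial must establish whether it applies to these mice. Include hypoxia-only shams, and count labeled cells in a few sectioned brains to check for unequal losses during dissociation.

The smaller total also affects interpretation. Astrocyte transcripts may become more prominent simply because other cells are missing. Before claiming that any cell type has multiplied, measure its fraction on each side and calculate R × (injured fraction / contralateral fraction).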